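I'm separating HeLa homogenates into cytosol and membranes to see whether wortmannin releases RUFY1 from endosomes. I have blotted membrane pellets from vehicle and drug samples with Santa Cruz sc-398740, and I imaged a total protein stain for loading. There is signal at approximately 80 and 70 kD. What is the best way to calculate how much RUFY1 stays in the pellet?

Base the calculation on the 80 kD band and describe it as membrane-associated long-isoform RUFY1. In whole HeLa lysate, your antibody's 70 kD signal resists knockdown, which marks it as non-specific despite its resemblance to the short isoform. If that protein stays in your pellets, pooling the bands will understate release.

The evidence is slim and comes from lysates, so first fractionate cells depleted of all RUFY1 isoforms alongside controls. The upper band should largely vanish. Leave out anything that stays unchanged.

Next, run the samples far enough to box the upper band and its background without catching the lower band. With bright bands on black, take area × (band mean − background mean). Divide by the lane's total protein signal, then by the mean vehicle ratio on that blot. This gives retention relative to vehicle. Check that the same boxes give a low value in the depleted pellet.

Following total RUFY1 would take an antibody shown to detect both isoforms specifically.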